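What else could give the same reading? I wish I had asked that more often as a student. People engineering sugar chains in plants follow fucose addition through lost binding of a lectin, a sugar-recognising protein. But chains missing the lectin's target sugar don't bind either, so side products are counted as successes. Two outcomes share one readout, and the desired one gets all the credit.

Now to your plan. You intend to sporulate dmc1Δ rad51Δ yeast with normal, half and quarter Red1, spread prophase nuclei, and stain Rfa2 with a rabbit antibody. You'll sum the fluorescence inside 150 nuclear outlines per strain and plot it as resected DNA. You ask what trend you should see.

Your sum, like their lost binding, accepts contributions from anything that registers, and so can only flatter the component you care about. Your wanted product is RPA on resected DNA. Your side product is RPA in large, DAPI-poor clumps, which become more frequent as Red1 drops. I expect the low-Red1 points to sit too high, though I can't say how far. Tracts truly lengthen at quarter dosage, so a rising curve would look deceptively reassuring.

Please don't equate whole-nucleus Rfa2 with resection. Even rad50S cells, which cannot resect their breaks, have these clumps. Stain a rad50S partner for each dosage, and use it to set area and DAPI cutoffs. Report clump frequency separately from chromosomal foci and tracks, keeping the clump-bearing nuclei in your analysis. Then run a hotspot Southern blot to learn how far resection goes.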